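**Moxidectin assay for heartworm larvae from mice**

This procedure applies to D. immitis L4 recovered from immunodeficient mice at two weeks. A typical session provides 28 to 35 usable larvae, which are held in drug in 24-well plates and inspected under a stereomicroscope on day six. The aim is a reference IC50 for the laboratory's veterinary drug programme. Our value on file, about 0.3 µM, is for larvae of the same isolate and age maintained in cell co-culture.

Most people would begin with a few dilutions on either side of 0.3 µM. That can spend the entire harvest below the active range. Larvae in co-culture remain motile without developing normally, and those grown in a host can be around two orders of magnitude less sensitive to moxidectin. Frailty in culture is the probable cause, although this is unproven.

1. **Set the top dose at 300 to 1,000 times the cultured IC50.** This choice matters most. Expect a midpoint in the tens of micromolar, and aim to reach at least 100 µM.
2. **Test solubility before recovery day.** Prepare the highest doses in complete medium and inspect them for precipitate, because moxidectin dissolves poorly. Include 200–300 µM only if it stays in solution.
3. **Allocate larvae to vehicle and 0.3, 3, 10, 30, 60 and 100 µM.** This puts most of them where the response is likely to change, while retaining one dose at the old midpoint.
4. **Match the vehicle to the highest solvent level.** Otherwise, solvent injury could be mistaken for drug action.
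5. **Assay age-matched cultured larvae in the same medium.** Include their usual lower doses, and record length and moulting in both groups. Expect cultured larvae to be about half as long. The sensitivity gap is supported by limited evidence, so this is your own check on it.
6. **Fit the day-six scores.** Use percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is nominal concentration.
7. **Report only what the data support.** Responses should straddle 50%. If they never reach it, state that the IC50 exceeds the highest usable dose. Label it approximate if there is no upper plateau, since the fit is then poorly constrained.
8. **Interpret a high value cautiously.** It does not by itself show resistance or predict treatment failure, because moxidectin can work in animals despite weak paralysis in a dish.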